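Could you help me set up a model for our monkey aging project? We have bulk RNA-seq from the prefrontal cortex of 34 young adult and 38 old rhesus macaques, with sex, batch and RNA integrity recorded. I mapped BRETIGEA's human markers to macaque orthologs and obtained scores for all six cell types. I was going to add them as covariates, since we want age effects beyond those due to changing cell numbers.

First establish which scores mean anything, because the software returns one even for unrelated genes. Your likeliest exclusion is oligodendrocyte progenitors (OPCs). In aged human cortex their markers correlate at only about 0.1, against roughly 0.4–0.8 for the other types. That may not carry over to macaques, so let your samples decide.

1. For each type, take the top 100 mapped markers and find the median Pearson correlation over all gene pairs, across animals. Treat about 0.1 as a warning and 0.4 or more as workable, although neither is a validated cutoff.
2. Rescore each type from 50 markers drawn randomly from its top 500, using 25 of 250 for OPCs. Do this 100 times and correlate the runs.
3. Drop any type whose markers disagree and whose runs rank the animals inconsistently.

If only OPCs fail, fit expression without prior covariate correction against age group, sex, batch, RNA integrity and the five remaining scores. If OPCs pass both checks in your monkeys, keep them.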